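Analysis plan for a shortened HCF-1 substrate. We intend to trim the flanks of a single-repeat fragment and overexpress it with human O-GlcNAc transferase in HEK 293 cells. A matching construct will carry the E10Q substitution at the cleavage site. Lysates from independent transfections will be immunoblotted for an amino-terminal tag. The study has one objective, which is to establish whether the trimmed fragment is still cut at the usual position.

The choice of negative control follows from that objective. Had we been asking how cleavage influences upstream sugars, E10Q would be unsuitable, because the substitution reduces their addition in a way that simple loss of cleavage does not. We would then use a docking mutant, backed by deletion of the recognition sequence. Our only endpoint is cutting, however, and E10Q prevents cutting regardless of the fragment's glycosylation. It is therefore the appropriate control, and it tests the site directly.

For each lane, we will subtract local background and calculate the cleaved fraction as product signal divided by the sum of product and precursor signals. We will use unsaturated exposures and require comparable expression, so that a missing product cannot be attributed to too little protein. Bands also present in empty-vector lysate will be excluded, and smaller bands that persist with E10Q will not be assigned to this site.

A product of the predicted size that appears reproducibly with the unsubstituted fragment and disappears with E10Q will be reported as cleavage at the usual site.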